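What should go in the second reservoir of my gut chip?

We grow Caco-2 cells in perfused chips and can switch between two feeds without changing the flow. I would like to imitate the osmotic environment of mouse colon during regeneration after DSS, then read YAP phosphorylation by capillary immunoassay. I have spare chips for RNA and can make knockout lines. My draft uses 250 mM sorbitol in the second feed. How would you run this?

YAP phosphorylation can move in opposite directions depending on the strength of an osmotic stimulus. Around 100 mM sorbitol it drops and target genes are induced. From 200 mM upward, LATS activation pushes it higher. Colonic contents gain only about 100 mOsm/kg early in regeneration after DSS, so your draft would probably reproduce the wrong response.

Start by matching the feed to that gain. If you have your own samples, measure injured and uninjured contents at several stages. The difference in mOsm/kg is roughly the sorbitol needed in mM. Otherwise use 100 mM, made by mixing one part 1 M sorbitol in medium with nine parts normal medium.

Switch control chips to a second reservoir of plain medium at identical flow, since YAP also responds to mechanical cues. Count 20 minutes from when the new feed reaches the cells, then lyse. Divide the phospho-S127 and phospho-S381 signals by total YAP and look for a decrease. Use your spare chips to confirm that CTGF and CYR61 transcripts increase. Resist strengthening the feed if the shift is small, because twice the dose may flip it.

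Next, locate the reversal using 0, 50, 100, 200 and 400 mM at equal density and exposure time. The 400 mM chips provide a contrast in which phosphorylation should climb. Explore duration in a separate series. This check matters because the mild response rests on limited work, other groups' findings are mixed, and the exact crossover is unknown. Perfused monolayers may behave differently.

Finally, test the pathway. Mild stress acts through OXSR1, a kinase downstream of WNK that restrains Hippo kinases through RhoB and F-actin. Knocking it out should remove both the phosphorylation drop and the transcript increase. Knocking down NLK should spare the drop, even though NLK can cause transient nuclear entry at high doses.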